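Why would a coating survive its preparation and then float off in storage? I've been reading about filters layered with molybdenum disulfide. Kept wet to protect their pores, they can shed their film in water, probably because it never made close contact with the support. Brief drying helps. I take from this that being deposited doesn't mean being secured.

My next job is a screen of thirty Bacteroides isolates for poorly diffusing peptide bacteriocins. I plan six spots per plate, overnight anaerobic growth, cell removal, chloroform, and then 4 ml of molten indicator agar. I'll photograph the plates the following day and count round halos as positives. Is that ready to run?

I also have a deposit about to meet liquid, which can lift whatever is poorly held. Peptide that hardly enters agar is my film, and the overlay is my storage bath. Such peptides can give streaks and remote patches, apparently swept there during pouring. My rule would reject real producers, and a stray round patch could promote an inactive neighbour. I have no evidence that drying would help here, so the scoring must change.

I'll mark footprints and pouring direction, avoid swirling, and record footprint clearing, streaks and detached patches separately. Roundness won't be required, and no patch gets assigned by proximity. Each candidate will be retested alone, alongside a producer-free plate. Where the source is unclear, I'll retest all six.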